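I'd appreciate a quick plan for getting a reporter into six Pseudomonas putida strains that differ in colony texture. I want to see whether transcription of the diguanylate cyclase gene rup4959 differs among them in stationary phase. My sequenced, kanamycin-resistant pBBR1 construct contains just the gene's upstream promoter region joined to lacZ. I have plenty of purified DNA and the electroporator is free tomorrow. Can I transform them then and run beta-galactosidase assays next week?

Yes, electroporate them tomorrow. The constructs that call for triparental mating are pBBR1 plasmids encoding the Rup4959 enzyme itself. One laboratory saw those rearrange after electroporation but not after conjugation, and loss of cyclase activity could make a strain look falsely smooth. Your insert is just the promoter, so it makes no cyclase and can be handled as an ordinary reporter.

1. Grow each strain overnight in LB at 30°C, wash the cells two or three times in 300 mM sucrose, and concentrate them.
2. Pulse with your usual Pseudomonas settings. Include the promoterless vector and a sample without DNA.
3. Let the cells recover in LB for one to two hours at 30°C, then plate on kanamycin (25 µg/mL).
4. Restreak about three transformants per strain and confirm the insert by PCR.
5. Assay independent cultures at the same growth stage, normalize to cell density, and subtract the promoterless background. If a strain clumps, normalize all samples to total protein instead.

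There is no reason here to score dozens of colonies or to cure and reintroduce the plasmid.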